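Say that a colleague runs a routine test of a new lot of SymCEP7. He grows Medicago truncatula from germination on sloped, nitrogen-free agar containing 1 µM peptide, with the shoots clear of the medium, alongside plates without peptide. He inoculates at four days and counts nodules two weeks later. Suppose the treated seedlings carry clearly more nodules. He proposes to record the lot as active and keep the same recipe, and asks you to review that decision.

His decision is sound. A 1 µM dose of SymCEP7 reduces nodule number in plate-grown Medicago when it is put on the cotyledon petioles, and that route calls for 10 pM to 10 nM. Here the peptide is in the agar and only the roots touch it. For roots, 1 µM is the appropriate concentration, and growth on it from germination supplies the lead time before inoculation. More nodules is the expected response to active peptide. Approve the lot and let him carry on with the recipe unchanged.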